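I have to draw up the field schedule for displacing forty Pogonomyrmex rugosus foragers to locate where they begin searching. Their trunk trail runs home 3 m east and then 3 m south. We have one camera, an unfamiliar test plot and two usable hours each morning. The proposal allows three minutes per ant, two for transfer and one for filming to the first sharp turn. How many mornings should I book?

The arithmetic rests on when a trial is over, and this plan ends it at a turn although the route home has a turn built in. An animal working through remembered stages may change direction with a stage still to go. If recording stops there, no later analysis can recover what the change meant.

For these ants, the unrecorded stage would be the southward leg. I could finish in one morning and bring back forty search locations that were all a segment premature.

I know that Veromessor pergandei can turn onto its next leg with no pheromone or familiar view, probably by path integration, and can do so only 40–80% of the way to the bend. I don't know that Pogonomyrmex does, but it's reason enough to check, and a short first run won't rule it out.

I'll budget five minutes of filming plus two of transfer. That makes 280 minutes, so I'll book three mornings, and use the first few tracks to confirm that five minutes reaches well past a second turn. I'll split paths at turns above 60° sustained for 20 cm, then run a Rayleigh test on each successive segment. All forty ants stay in the plan, because a small sample could hide a shared direction. If second segments point south, I'll treat them as retracing and look for search later. If they scatter, the first turn can stand as its onset.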